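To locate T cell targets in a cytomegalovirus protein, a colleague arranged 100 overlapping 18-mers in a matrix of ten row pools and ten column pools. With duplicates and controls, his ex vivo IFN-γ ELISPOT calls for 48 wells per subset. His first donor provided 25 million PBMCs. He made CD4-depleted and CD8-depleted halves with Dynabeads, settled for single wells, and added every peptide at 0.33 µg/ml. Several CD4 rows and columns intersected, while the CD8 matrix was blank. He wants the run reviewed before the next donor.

The blank matrix cannot yet be called negative. CD8 responses to 18-mers weaken below about 3 µg/ml and can disappear at his dose. He also lost his duplicates by discarding usable cells. CD8 cells still attached to beads respond about as well as CD4-depleted PBMCs, probably by presenting peptide to each other. One separation can therefore fill both matrices, as follows.

1. Count the PBMCs and bring the entire sample to 6 million/ml in PBS with 2% serum.
2. Mix in washed anti-CD8 Dynabeads at five to ten per expected CD8 cell, and rock at 4°C for 20 minutes.
3. Collect the free cells on the magnet, clear them magnetically once more, and pellet them for the CD4 matrix.
4. Wash the captured cells twice for the CD8 matrix. Leave the beads on and add no presenting cells.
5. Give each fraction 1 ml of culture medium per 5 million starting PBMCs, and dispense 100 µl per well. A sample like his yields 50 wells per matrix.
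6. Dose each peptide at a final 3.3 µg/ml in the CD8 matrix and 0.33 µg/ml in the CD4 matrix.
7. Develop after 24 hours, and express spots per 500,000 starting PBMCs.

He should neither raise the dose in both matrices nor switch to CD4 capture. Either change may leave only about a third of the CD4 spots. Those estimates are tentative, so he should titrate both fractions in a few responders, holding DMSO constant.

Before continuing, he should verify more than 95% CD8 depletion by flow cytometry, if available, and compare captured cells with CD4-depleted PBMCs from equal starting numbers in known responders. A common viral CD8 epitope pool checks function, although some donors will not recognize it. Faint intersections deserve retesting because sensitivity near the detection limit is uncertain.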